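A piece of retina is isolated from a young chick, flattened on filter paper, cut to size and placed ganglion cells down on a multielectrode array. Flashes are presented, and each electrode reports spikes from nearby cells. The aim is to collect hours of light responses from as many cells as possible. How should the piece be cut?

Each spike train requires excitable tissue. In chick retina, a small injury can launch spreading depression, a depolarising wave that suppresses responses. Travelling a few millimetres per minute, it crosses a 3 mm piece in about a minute. Damage anywhere therefore threatens every electrode, so avoiding triggers matters more than gaining area. Corners tend to be triggers, and folds risk injury too. It follows that you should cut 2–3 mm of never-folded retina, smaller if necessary, and round every corner. This rests on practical observation, so check that repeated flashes give stable responses.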